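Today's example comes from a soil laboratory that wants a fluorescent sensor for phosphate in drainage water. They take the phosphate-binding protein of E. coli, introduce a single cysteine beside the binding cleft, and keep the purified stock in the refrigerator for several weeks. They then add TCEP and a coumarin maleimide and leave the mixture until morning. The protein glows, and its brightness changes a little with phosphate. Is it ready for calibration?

You cannot tell yet, because a sensor can respond with its dye in the wrong place. In the refrigerator, two cysteines can link up. We tend to trust TCEP to separate them, but some dimers hold out and need around 10 mM DTT. That warning rests on cytochrome b5 and may not apply here, so ask your own protein.

Run SDS-PAGE with no reductant in the loading buffer. Load the stock, the TCEP sample, and a sample given 10 mM DTT for half an hour at room temperature. A band at double the mass means blocked cysteines. Choose a treatment that clears it before you open the dye.

Next, desalt completely, or DTT will take your maleimide. Label promptly with a fivefold excess for two hours at room temperature, around pH 7.4. If labeling is weak, revisit reduction and desalting. Waiting overnight just gives lysines their turn.

Finally, remove free dye, digest with trypsin and sequence the labeled peptides by mass spectrometry. Calibrate when the dye appears on cysteine alone.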